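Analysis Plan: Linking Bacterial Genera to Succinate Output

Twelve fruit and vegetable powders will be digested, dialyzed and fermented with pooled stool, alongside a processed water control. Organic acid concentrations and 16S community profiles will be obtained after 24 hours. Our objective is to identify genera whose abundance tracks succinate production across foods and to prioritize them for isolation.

A quick correlation using final succinate minus control could nominate supposed producers that merely thrive on succinate supplied by the powder. Such acid can persist through dialysis and is absent from the water control. We will therefore also measure every vessel immediately after inoculation. The variable correlated with abundance will be that vessel's 24-hour concentration minus its own initial concentration, less the mean change in controls. Initial values will be tabulated by food. Cultures in which succinate falls will be recorded as showing net consumption, even when they finish above the control.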